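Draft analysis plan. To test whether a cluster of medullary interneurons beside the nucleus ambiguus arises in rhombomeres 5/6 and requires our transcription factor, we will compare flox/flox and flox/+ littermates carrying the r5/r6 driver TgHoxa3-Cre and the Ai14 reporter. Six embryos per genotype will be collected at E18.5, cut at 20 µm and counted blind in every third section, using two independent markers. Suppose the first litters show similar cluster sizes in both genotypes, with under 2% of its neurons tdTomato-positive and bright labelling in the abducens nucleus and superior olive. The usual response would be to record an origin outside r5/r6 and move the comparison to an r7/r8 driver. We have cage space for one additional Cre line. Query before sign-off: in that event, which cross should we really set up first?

Fewer than 2% labelled neurons tells me that this transgene has barely recombined in the cluster's lineage. Similar cluster sizes then say little about a requirement within those cells, because the gene was probably never deleted there. Better counting won't change that, and two markers make misidentification unlikely. A general reporter failure is excluded by the bright nuclei, and Ai14 recombines readily.

But what do those nuclei validate? In the mouse, the abducens arises in r5, and the superior olive derives largely from r5, with a more rostral contribution. Neither establishes recombination in r6. The description of this driver as r5/r6 reflects an enhancer's expression domain, whereas I need a particular transgene insertion to recombine efficiently throughout the progenitors of both segments. For a cluster beside the nucleus ambiguus, r6 is the more plausible of the two, and it is exactly where I have no positive control. Weak or patchy r6 activity is only a risk, but it would produce every observation described.

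Would going straight to r7/r8 settle it anyway? The cluster's position makes that origin credible, and strong labelling would be informative if the driver's anterior boundary were sharp. However, a negative result would leave me with two ambiguous negatives and no cage space. An independent r5/r6 driver such as Mafb-Cre addresses the gap more directly, but later Mafb expression in neurons could mimic ancestry, and I would waste the slot if the present line already covers r6. I can find that out with mice we already have, at a stage before migration obscures the segments.

I would first set up timed matings of TgHoxa3-Cre with Ai14, collect at about E10.5, and score recombination across the dorsoventral extent of r6, using r5 as the internal comparison and the otic vesicle and glossopharyngeal root as landmarks. If r6 is sparsely labelled, the spare slot goes to an independent driver with verified r6 coverage, crossed to our floxed allele and Ai14. If it is essentially fully labelled, the slot goes to r7/r8. I am confident in that order, and would record the origin as unresolved until then.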